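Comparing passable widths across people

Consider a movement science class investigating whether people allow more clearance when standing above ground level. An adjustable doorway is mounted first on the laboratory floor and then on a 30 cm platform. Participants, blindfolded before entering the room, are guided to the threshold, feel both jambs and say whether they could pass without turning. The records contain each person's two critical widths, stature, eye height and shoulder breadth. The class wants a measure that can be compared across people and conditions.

A hasty comparison of raw widths would make broad people look more cautious than narrow people, when they simply need more room. The usual remedy is to divide critical width by shoulder breadth.

The raised floor might suggest that something more is required. When doorways are judged by sight in a displayed scene and expressed relative to eye height, perceived eye level can depart from the vanishing point and move up with the depicted floor. Subtracting the floor offset is then unreliable, and subjective eye height should be measured for each observer and scene. These participants, however, are blindfolded. They see no floor or vanishing point, and they obtain the width by touch, so visually perceived eye level plays no part.

The standard analysis therefore applies. Calculate A/S for each person in each condition, where A is critical width and S is shoulder breadth in the same units. Subtract each person's ground-level ratio from their platform ratio, and report the mean difference with a confidence interval. A positive difference indicates a larger margin on the platform.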